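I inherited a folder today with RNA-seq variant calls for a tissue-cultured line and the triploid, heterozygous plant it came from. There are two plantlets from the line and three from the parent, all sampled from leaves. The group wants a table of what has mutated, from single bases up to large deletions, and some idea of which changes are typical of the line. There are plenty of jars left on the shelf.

My first instinct is to keep whatever both plantlets show. But that assumes they have the same genotype, and subculturing can sort different cell lineages into different shoots. A deletion could be in nearly every jar and still be absent from one of my two. Would merging the reads help? No, because an allele at 0 in one and 1/3 in the other averages about 1/6, and I would call that heterozygous.

So I need two separate chromosome plots, each against well-covered sites heterozygous in all three parental samples. My corroboration will come from adjacent genes losing alleles together. Noise has to be estimated between parental samples, since disagreement between my two plantlets might be real. These leaves could also be chimeric, so I should keep partial drops.

I still can't say what is typical, because one out of two tells me almost nothing. I'll ask for genomic DNA from a few dozen plantlets and the parent, including roots and stems as well as leaves. That also excludes expression effects, though I'll need digital PCR for copy number.

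Single-base markers get their own table, where I do require agreement. Two replicates is thin, so I'll test those in fresh plants.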